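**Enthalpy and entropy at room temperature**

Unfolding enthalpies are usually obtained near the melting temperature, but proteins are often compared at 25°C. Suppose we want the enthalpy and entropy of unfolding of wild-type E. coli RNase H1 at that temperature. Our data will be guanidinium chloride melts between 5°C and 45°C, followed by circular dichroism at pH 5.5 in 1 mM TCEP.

Both quantities depend heavily on ΔCp. With temperatures in kelvin and ΔHm the enthalpy at the melting temperature Tm,

ΔH(T) = ΔHm + ΔCp(T − Tm)

ΔS(T) = ΔHm/Tm + ΔCp ln(T/Tm).

The three parameters come from fitting ΔG(T) = ΔH(T) − TΔS(T) to the measured stabilities. Any error in ΔCp enters the enthalpy multiplied by a gap of tens of degrees.

It seems natural to fit every measurement, but this protein's apparent ΔG ceases to fall below 15°C. The equation cannot represent that shelf and responds with a smaller ΔCp, understating how steeply enthalpy and entropy change with temperature. The shelf depends on cysteine 63 even under reducing conditions, so the regular curve of the cysteine-free protein offers no reassurance.

The working practice, whose accuracy has yet to be compared with that of a full-range fit, is to use only values from 15°C upward. Measure at least five such temperatures and calculate ΔH and ΔS from that fit. Then list the colder values separately, and show how restoring them changes ΔCp, ΔH and ΔS.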